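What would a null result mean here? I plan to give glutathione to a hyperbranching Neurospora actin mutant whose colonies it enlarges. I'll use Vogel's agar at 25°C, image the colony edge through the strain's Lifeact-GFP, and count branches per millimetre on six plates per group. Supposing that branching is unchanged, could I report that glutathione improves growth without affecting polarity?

Look at what both groups share: a measuring agent in contact with the working machinery. Agents like that can alter function, so even "untreated" describes a treated state. In bacterial export assays, the excess metal added to chase out a radioactive label can itself slow the label's loss, possibly by overloading the cells.

Your agent is Lifeact, and it might help where the chase hinders. It can apparently correct a fission yeast mutant's shape in part. That's only grounds for suspicion in Neurospora, but if it reduces branching, you could miss glutathione doing likewise.

So compare branching in tagged and untagged mutant and wild type, each with and without glutathione. Colony size can't substitute for this. If the tag changes branching or its response, base your claim on untagged hyphae. Also delete an enzyme that degrades glutathione and test twofold dilutions, including untreated double mutants. Needing more supplement would then point to nutrition and an unchanged dose would be ambiguous, while newly visible shape rescue would suggest that the intact molecule acts.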